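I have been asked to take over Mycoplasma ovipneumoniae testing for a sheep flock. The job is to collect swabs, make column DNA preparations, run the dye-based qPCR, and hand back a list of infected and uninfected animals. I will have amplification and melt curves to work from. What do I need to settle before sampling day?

My weak point is the "uninfected" column. Sheep swab extracts are known to inhibit one assay like mine, enough for undiluted nasal DNA to miss most infections. I should allow for that here. The culprit might be background DNA, or something else from the swab or kit, but I can act without knowing. I will swab the nasopharynx, run everything undiluted and at 1:10, and accept either well with the right melt peak. Dilution only recovers some misses, so before clearing any sheep I will put its nasopharyngeal extract through conventional PCR and sequence whatever amplifies.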